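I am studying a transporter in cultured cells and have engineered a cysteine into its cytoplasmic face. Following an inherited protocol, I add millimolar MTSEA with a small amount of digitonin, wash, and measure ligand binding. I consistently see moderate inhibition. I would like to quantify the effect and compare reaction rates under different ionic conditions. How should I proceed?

The binding you lose depends on both how much transporter reacts and how much the reaction impairs it. Moderate inhibition may therefore reflect poor access, which can occur even with abundant, supposedly permeant MTSEA.

Begin by replacing your inherited detergent dose with a measured one. Run five-minute MTSEA treatments, covering 1 μM to 5 mM, at digitonin levels starting at zero and extending above 25 μg/mL. Wash, measure specific membrane binding, and refer each value to its detergent-only control. Settle on the lowest level at which extra digitonin adds no inhibition, checking that most membrane binding survives even though uptake collapses. The right level has to be found for each system. Believe a partial effect only if extra MTSEA also adds nothing there.

Under those conditions, verify that the construct without your cysteine reacts negligibly by comparison. Obtain rates from k = ln(2)/(t × IC50), entering seconds and molar concentration. Vary the ions only while MTSEA is present, and assay everything in one buffer. Quicker modification points to a more open cytoplasmic pathway.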